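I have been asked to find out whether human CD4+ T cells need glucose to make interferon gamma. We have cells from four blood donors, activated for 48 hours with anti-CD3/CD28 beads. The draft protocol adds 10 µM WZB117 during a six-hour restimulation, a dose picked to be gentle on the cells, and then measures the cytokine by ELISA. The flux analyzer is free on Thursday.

What would less cytokine mean? In these cells, WZB117 can lower oxygen consumption (OCR) from 1 µM, yet fully blocks glycolysis only near 100 µM. At 10 µM, I could blame glucose for a respiratory defect in perfectly viable cells. Labs disagree about this, so I need to check ours.

On Thursday I will record baseline OCR and acidification (ECAR) in glucose-free medium with glutamine. Separate wells get vehicle or 1, 5, 12.5, 25, 50 or 100 µM drug for 25 minutes. That interval matters most, because falling OCR cannot reflect blocked import when glucose is absent. Then I will add glucose to 1 g/L, followed by 2-deoxyglucose to 4.5 g/L to confirm that the acidification is glycolytic.

Inhibition is 1 − ΔECAR(drug)/ΔECAR(vehicle), using the rise after glucose. Retained respiration is pre-glucose OCR over baseline, divided by vehicle's ratio.

I need strong inhibition with respiration and viability within vehicle variation across donors, including after six hours in our medium. Probably no dose will qualify, so I will also prepare glucose withdrawal and add-back cultures.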